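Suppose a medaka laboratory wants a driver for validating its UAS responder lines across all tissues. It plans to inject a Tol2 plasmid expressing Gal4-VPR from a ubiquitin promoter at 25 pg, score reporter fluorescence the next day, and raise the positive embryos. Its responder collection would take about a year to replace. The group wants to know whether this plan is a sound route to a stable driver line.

Question 1. Why is next-day fluorescence not enough to judge the plan?

It shows that the driver works, but not that its carriers will live. In zebrafish, Gal4-VPR delivered by Tol2 under the ubiquitin B promoter activates reporters early, yet 15 pg of plasmid kills essentially all embryos by day five. The expressed protein is responsible, and repeated injections fail to give founders. QF-VPR gives similar early activation, spares most embryos and yields founders with some effort. Medaka may well respond similarly, but a year of rebuilding warrants a test in medaka first.

Question 2. How should that test be run?

Build Gal4-VPR and QF-VPR drivers with the same promoter and backbone, plus a frameshifted Gal4-VPR control. Inject each into sibling embryos at 15 pg and at the planned 25 pg, with transposase mRNA and the matching UAS or QUAS reporter. Keep some siblings uninjected. Transposase is essential, since in zebrafish the lethal plasmid causes no visible harm without it. Record survival, deformities and signal daily through day five, and continue to hatching because medaka develop more slowly. Losses with the intact driver but not the frameshifted one point to the protein. Similar losses in all injected groups point to the injection or the mix.

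Question 3. What should the group do with the result?

If Gal4-VPR embryos stay healthy and fluorescent, it should raise them. If they are harmed, the UAS collection justifies trying a much lower dose, a restricted promoter or mRNA for early readouts, confirming both survival and activity. If those fail and QF-VPR performs well, it should move to QF-VPR with QUAS responders, avoid very high doses and test each line's strength, since a viable ubiquitous line can be too weak. For now, it should keep its collection and run the comparison.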